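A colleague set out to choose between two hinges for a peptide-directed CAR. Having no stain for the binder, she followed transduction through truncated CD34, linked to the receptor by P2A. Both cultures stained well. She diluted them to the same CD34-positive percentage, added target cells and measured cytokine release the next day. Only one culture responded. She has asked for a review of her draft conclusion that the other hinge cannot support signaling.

This conclusion could discard a good hinge because its receptor was barely present. Sharing a transcript with CD34 does not ensure that a CAR accumulates, and just one of two similar constructs can fail. How commonly this occurs is unknown.

Before normalizing, she should run a reducing western blot against cytoplasmic CD3ζ, using equal protein from both cultures and the donor's untransduced cells at about day five. Endogenous CD3ζ appears near 16 kDa, and the CAR forms an additional, heavier band. Dividing unsaturated CAR signal by the loading control, then by the CD34-positive fraction, roughly compares total receptor per transduced cell. It has no validated threshold and does not demonstrate surface display.

Comparable expression would justify her dilution, whereas a large gap would confound the comparison. If the silent culture has endogenous CD3ζ but hardly any CAR, she should record an expression failure, sequence the plasmid and retest without the CD34 cassette. Should expression and activity return, both hinges need comparing in that format.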